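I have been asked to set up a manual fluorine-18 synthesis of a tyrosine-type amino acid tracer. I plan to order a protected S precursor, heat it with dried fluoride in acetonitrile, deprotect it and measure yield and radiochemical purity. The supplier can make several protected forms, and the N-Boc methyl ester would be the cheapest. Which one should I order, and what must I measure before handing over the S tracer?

The order matters more than anything I can adjust afterward. N-Boc esters of this family racemize during heated labeling, probably because base removes the alpha proton, and my ordinary purity trace would show both enantiomers as one peak.

The cheap option is the worst. A Boc methyl ester comes out nearly racemic whether I elute the fluoride with hydroxide or tosylate. A Boc tert-butyl ester loses about 20 points of enantiomeric excess (ee) with hydroxide, and tetrabutylammonium tosylate only halves that, so it is my fallback.

An N-trityl tert-butyl ester gives essentially one enantiomer even with hydroxide. Some of that advantage may come from differences in ring substitution, source or labeling procedure, so my new precursor still needs checking.

I will confirm that a racemic standard resolves by chiral HPLC, then calculate ee = 100 × (S − R)/(S + R) from the peak areas of both precursor and product. A low starting value would send me back to the supplier, while a drop would point to my labeling. I am ordering the N-trityl tert-butyl ester.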